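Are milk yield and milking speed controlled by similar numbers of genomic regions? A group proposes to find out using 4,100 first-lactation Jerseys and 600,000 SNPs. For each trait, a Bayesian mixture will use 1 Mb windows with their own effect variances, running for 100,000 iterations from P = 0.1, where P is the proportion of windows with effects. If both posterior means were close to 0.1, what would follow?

This model has two ways of saying that something contributes nothing: leave it out, or keep it and shrink it to almost zero. Wherever two settings describe the data about equally well, the data do little to choose between them, and a sampler can linger where it was put.

An empty window can here be either excluded or included with a tiny variance, so the count of included windows is barely constrained. Both traits begin at 0.1, and both could finish there even if one involved several times as many regions. Any real difference would be understated, and the group could mistake a shared setting for shared biology.

Window-specific variances hold P near its start on sparse and dense panels alike. Simply adopting a common variance at 600,000 SNPs can instead bring in nearly every window, probably because so many markers can fit noise. The group needs both a common variance and an evenly thinned panel of about 50,000 SNPs. For each trait, they should allow an expected ten SNPs per included window and launch chains from 0.04 and 0.4. As the method is unproven on real traits, they should also check that it distinguishes simulated traits with different P. They can then compare the pilot estimates, and fix each in its own full-density analysis.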